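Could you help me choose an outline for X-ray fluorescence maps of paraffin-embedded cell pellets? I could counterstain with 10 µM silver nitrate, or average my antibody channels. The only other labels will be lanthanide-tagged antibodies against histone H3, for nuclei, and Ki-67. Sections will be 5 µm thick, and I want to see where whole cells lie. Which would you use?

You would be adding a metal stain to a section that already carries a nuclear label. That makes me ask whether the two could end up in the same deposits, since clean separation at the detector says nothing about their behaviour on the slide.

The known troublesome pair is silver nitrate after an iridium DNA intercalator. It can leave flakes of both metals that pass for nuclei. But that requires iridium, and your nuclei are marked by a lanthanide-tagged antibody.

Use the silver. Both your antibodies recognise nuclear proteins, so averaging them would miss the cytoplasm, whereas silver stains whole cells. Apply your 10 µM solution for five minutes, rinse, dry and scan as usual. With no iridium on the section, silver-iridium flakes cannot form, and there is no need to give up the counterstain on their account.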